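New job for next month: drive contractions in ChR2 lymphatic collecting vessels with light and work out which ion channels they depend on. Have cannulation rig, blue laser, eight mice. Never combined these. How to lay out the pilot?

I would use two mice to establish reliable light responses, five for blockers and one as a spare. Assuming ChR2 is in the muscle, expect L-type calcium channels to dominate.

1. Cannulate two or three popliteal or inguinal-axillary vessels per mouse. Equilibrate at 37°C and 3 cmH2O for 30 to 60 minutes, imaging under red light.
2. Work up from about 0.01 mW/mm² at the vessel, varying power and pulse length (10 to 500 ms). Brief pulses may need 1 mW/mm² or more. Try twice threshold, pacing slightly above the spontaneous rate. Lower the pressure if spontaneous contractions interfere. In the first two mice, repeat the series in nifedipine and choose settings where it abolishes contraction.
3. Give each vessel one blocker for 15 to 20 minutes: nifedipine at 1 µM for L-type channels, Ani9 at 3 to 10 µM for ANO1, or tetrodotoxin at 1 µM for sodium channels. Keep nifedipine fresh and out of daylight, or use 10 µM verapamil.
4. Compare capture rate, amplitude and light threshold before and after, alongside vehicle controls. A raised threshold suggests reduced excitability, while failure at every intensity suggests an essential channel. However, contraction returning in brighter light does not make a channel dispensable. In arteries, sustained bright light apparently admits enough calcium through ChR2 to bypass L-type channels, and also alkalinizes the cells. Brief pulses in lymphatics may differ, hence the nifedipine check.
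5. Finish in calcium-free solution for passive diameter.

Light can bypass pacemaking, so Ani9 may slow spontaneous contractions while sparing evoked ones. Try to obtain a ChR2-negative littermate to exclude heating. If healthy vessels ignore the light, check reporter expression and beam alignment before using another mouse.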